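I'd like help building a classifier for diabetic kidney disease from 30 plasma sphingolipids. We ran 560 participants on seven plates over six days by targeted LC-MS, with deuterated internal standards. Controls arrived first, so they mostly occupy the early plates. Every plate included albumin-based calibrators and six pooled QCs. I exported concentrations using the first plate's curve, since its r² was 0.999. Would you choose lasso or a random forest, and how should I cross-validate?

Recalculate the concentrations before fitting either model. Sphingolipid response ratios can wander over six days, even against exact deuterated analogues, and an r² of 0.999 describes only that first series. If the slope later rose 20%, your late samples, mostly cases, read about 20% high. Either classifier could learn injection date, and random cross-validation would reward it.

1. Export the raw area ratios and injection times for everything.
2. Fit seven separate lines per lipid, R = a + bC, weighting by 1/C. Here R is the ratio and C the concentration. Keep lines with r² above 0.99 and six or more calibrators within 25% of nominal. These are discovery limits, and a clinical assay needs stricter ones.
3. Match each participant and QC to the passing line nearest in time on the same instrument, and compute C = (R − a)/b. This is the essential repair. An average of the seven lines would leave the early-to-late bias in place.
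4. For each lipid class, plot slopes and QC values in run order, and compare QC CVs between your original export and the new one. Retain lipids whose corrected QCs have a CV within 25% and neither trend nor jump where curves change. Some may have been stable all along, which only these checks can tell you.
5. Reinject a subset of cases and controls in interleaved replicates beside a fresh curve, because disease status overlaps with run order. In future, randomise groups across plates and add a closing curve.

Then start with lasso logistic regression on log concentrations, keeping scaling and tuning inside the training folds. Hold out whole plates, grouped so that each fold contains both outcomes. Finally, check whether the score tracks injection time among controls alone. If it does, investigate remaining analytical bias before calling any lipid a marker.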